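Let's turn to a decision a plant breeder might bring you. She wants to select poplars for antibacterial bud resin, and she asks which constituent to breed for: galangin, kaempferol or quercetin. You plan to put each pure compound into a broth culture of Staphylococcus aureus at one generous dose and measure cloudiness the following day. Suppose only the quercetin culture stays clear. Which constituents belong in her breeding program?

You can't exclude the other two yet. With this bacterium, all three flavonols inhibit in a narrow window, and cloudiness returns at two to four times the lowest inhibitory dose. Your generous dose could hit quercetin's window and overshoot the others, misdirecting years of breeding. Results vary from lab to lab, so map each compound on your own strain. Double the concentration stepwise from 8 to 512 µg/mL, subtract matching compound-only blanks, and examine every well. Then give her every compound that prevents growth anywhere in that range, with its effective concentrations.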